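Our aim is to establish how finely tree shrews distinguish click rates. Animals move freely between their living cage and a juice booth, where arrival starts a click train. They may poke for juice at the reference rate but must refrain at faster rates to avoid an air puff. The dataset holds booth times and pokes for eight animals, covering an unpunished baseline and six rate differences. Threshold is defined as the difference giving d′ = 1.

A threshold based on every arrival would probably understate these animals' ability, because dashing through the booth scores as refraining, which swells false alarms and compresses d′. We will first search the baseline histogram of booth times for a separate spike of short, pokeless stays. If one appears, we will fix a boundary enclosing it and almost no pokes, then drop all stays under that boundary, whatever the click rate or response. Longer pokeless stays will count. Since bolting can also mean that a shrew recognised the warning, we will give both filtered and unfiltered thresholds.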